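Prion immunoblots are meant to reveal disease-associated protein, normally as bands that survive protease and shift to a smaller size. Protein dried on steel can survive without shifting, possibly because attachment shields its cleavage sites. Insisting on the shift misses contamination.

Screens for cells expressing an added gene usually keep clones with extra protein. Yet working clones of the self-repressing clock protein CRY1 can contain less than their parents, possibly through feedback, and so get thrown away. In each case, the customary sign of success is missing from a real positive.

**Exercise**

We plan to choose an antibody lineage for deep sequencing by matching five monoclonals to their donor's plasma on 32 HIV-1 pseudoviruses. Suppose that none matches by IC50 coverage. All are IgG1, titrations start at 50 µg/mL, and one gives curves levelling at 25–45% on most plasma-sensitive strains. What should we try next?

**Solution**

Selection again rests on one compulsory sign, so real cases lacking it vanish together. Reaching 50% corresponds to the band shift or the extra protein, and partly neutralized viruses correspond to the unshifted bands or faint clones. We could abandon the right lineage.

An antibody can plateau below 50% and still share the specificity behind plasma breadth. Whereas the clones need a different measurement, these curves need a different threshold. Refit with free plateaus and find the concentration giving 20% absolute inhibition, IC20, throughout the panel. Run an irrelevant antibody at matching doses, which should give no IC20, and weak neutralizers, which should not become broad. Prioritize the lineage if its antibody's sensitive viruses overlap the plasma's and its IC20 values fall consistently as plasma ID50 titres rise.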